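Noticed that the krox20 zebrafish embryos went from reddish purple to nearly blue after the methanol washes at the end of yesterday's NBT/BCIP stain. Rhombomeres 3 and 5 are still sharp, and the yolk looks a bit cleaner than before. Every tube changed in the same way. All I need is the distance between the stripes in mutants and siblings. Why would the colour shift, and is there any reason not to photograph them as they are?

That shift is normal, so go ahead and photograph them. NBT/BCIP produces a mixture of coloured products, and alcohol removes the more soluble reddish component, leaving a bluer precipitate. It also lifts some background, hence the cleaner yolk. Sharp stripes mean you still have the landmarks you need.

Methanol can shrink embryos slightly, so treat mutants and siblings identically. Rehydrate stepwise into PBST, move them through to 70 to 80% glycerol, and let them equilibrate fully before imaging.

Take dorsal views at one magnification with a calibrated scale, keeping both stripes in the same focal plane, since tilt shortens the apparent distance. If the curve over the yolk makes that difficult, deyolk and flat mount them all. Measure along the midline, ideally blind to genotype and in stage-matched embryos. Centre-to-centre distance is least sensitive to staining strength, while the gap between the inner edges is better if you specifically want the length of rhombomere 4.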